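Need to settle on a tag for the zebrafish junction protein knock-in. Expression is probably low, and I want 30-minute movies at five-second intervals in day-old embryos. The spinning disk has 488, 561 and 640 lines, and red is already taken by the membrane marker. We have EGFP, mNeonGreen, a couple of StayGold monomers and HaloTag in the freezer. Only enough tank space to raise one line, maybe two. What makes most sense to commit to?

I'd commit to mStayGold if you have it, with HaloTag as the second line if space allows. You need about 360 time points from a scarce protein, probably with several planes each, so bleaching is likely to be the limit. StayGold monomers are considerably more photostable than your other greens and need no labelling step.

Check which monomers you have, and that neither plasmid is the original dimer or a tandem version. Despite their purified-protein values, in day-old embryos at 488 nm expect mStayGold only to match mNeonGreen, StayGold-E138D to be about half as bright, and mBaoJin also to be dimmer. E138D should still outlast mNeonGreen at double the power. The ranking may differ in a junction knock-in, so test your own fusions.

The alternatives each have a place:

- HaloTag with JF646 or JFX650 uses your free 640 line, with less autofluorescence and gentler illumination. It could win if the signal is buried in green background, but dye cost, penetration and labelling variability come with every experiment. Start around 1 µM for one to two hours on dechorionated embryos, then wash well.
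- mNeonGreen is the fallback if the StayGold fusions misbehave or are too dim. It is bright and matures quickly, but will fade sooner.
- EGFP is mainly worth it if you need existing GFP nanobody tools, such as degrons.

Before using tank space, spend a week or two comparing both StayGold fusions, mNeonGreen and Halo by mRNA injection. Use the lowest visible dose, perhaps 25 to 50 pg, and co-inject red marker mRNA to normalise brightness. Adjust power so the greens start at the same signal, since equal power flatters a dim tag's bleaching. Then run the real 30-minute movie at one day with the red marker on. Choose on junction contrast in the last frame, correct localisation and embryo health. This ranks the tags, though it may overestimate the knock-in's brightness.

Use a flexible linker of 10 to 15 residues and a terminus already shown to tolerate tagging. Take particular care with the C terminus, as many junction proteins end in a PDZ-binding motif that a tag would block.

Build both donors with the same guide and homology arms so that switching is easy. Screen by PCR across both insertion boundaries and on the spinning disk, because a correct knock-in may be invisible on a stereoscope, and later check that homozygotes are healthy.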